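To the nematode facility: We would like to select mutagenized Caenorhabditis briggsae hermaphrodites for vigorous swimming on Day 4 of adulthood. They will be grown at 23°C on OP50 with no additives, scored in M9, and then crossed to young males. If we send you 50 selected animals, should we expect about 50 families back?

Please don't count on it. You are choosing breeders late in life, and wherever fertility declines before selection, fewer lineages come out than individuals went in. Males can replace spent sperm, but some of your 50 may leave nothing even so, taking their mutations with them.

Mating alone may not give the best yield either. In C. elegans at 23°C, 25 µM FUdR from 48 to 72 hours after egg preparation, then withdrawn, can increase progeny from mated Day 4 hermaphrodites. The evidence is limited and the cause unknown, so for C. briggsae this is only a possibility.

We suggest a wild-type pilot. Give that dose for one day, from about late L4 to young adult, and wash onto seeded, drug-free plates. On Day 4, set up treated and untreated animals with and without Day 1 males. Count viable offspring and the proportion of mothers producing them. That will give you your forecast, and if the pulse helps, use it together with mating.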